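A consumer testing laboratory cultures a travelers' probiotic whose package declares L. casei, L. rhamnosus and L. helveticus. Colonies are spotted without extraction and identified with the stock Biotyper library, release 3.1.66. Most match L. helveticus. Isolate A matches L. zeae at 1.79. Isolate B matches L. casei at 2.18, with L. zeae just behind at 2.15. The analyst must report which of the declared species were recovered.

Question 1. The usual approach assigns A to the closest declared relative, L. casei, wrongly assuming that L. rhamnosus would always match itself. What is the better expectation?

Answer. A is probably L. rhamnosus. Although it has thirteen references against one for L. casei, directly spotted L. rhamnosus often appears as L. zeae at 1.700–1.999 in this library. The usual approach could therefore report a species missing when it is growing on the plate.

Question 2. How should A be resolved?

Answer. Test it first with L. rhamnosus primers known to exclude its relatives. Include L. rhamnosus as a positive control and L. casei, L. zeae and L. paracasei as negatives. Confirm a positive independently, since the expectation comes from limited experience. If amplifiable DNA is negative, proceed to L. casei and L. paracasei assays, then housekeeping gene or genome sequencing.

Question 3. Does B deserve the same reading?

Answer. No. A near tie at such high scores tentatively favors L. casei. Check it with a species-specific assay, because 16S barely distinguishes the tied pair.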